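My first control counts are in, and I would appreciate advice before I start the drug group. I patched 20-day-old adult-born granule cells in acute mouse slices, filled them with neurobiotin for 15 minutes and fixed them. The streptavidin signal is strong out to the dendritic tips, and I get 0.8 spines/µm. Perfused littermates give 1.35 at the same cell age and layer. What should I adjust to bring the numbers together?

Most people would add more tracer or turn up the laser. That helps with dim dendrites, but yours are already bright, which points toward the preparation. Immature granule cells can lose close to half their measured spine density when patched, filled and fixed in slices. Retraction is the suspected, unproven cause, and extra signal would not undo it.

A starting prediction is the perfused density × 0.56, or about 0.76 for you. That multiplier is only loosely known, at roughly 0.4 to 0.75 even before protocol differences. Your own is 0.8/1.35 = 0.59, which fits, so use it and stop trying to close the gap.

Keep the 15-minute fill, and standardize fixation and time since slicing. Compare drug-treated fills only with equally bright control fills, and report their ratio. Power the experiment for about 0.59 times the absolute difference you would expect after perfusion.

To locate the loss, count labeled, unpatched neighbors. Low values there suggest slicing or fixation, while still lower values in recorded cells suggest patching or filling.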